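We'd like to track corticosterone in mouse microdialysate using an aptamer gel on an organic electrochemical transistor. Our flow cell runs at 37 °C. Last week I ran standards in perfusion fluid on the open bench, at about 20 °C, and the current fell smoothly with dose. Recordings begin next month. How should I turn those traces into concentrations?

The usual move is to rezero when warm and reuse the bench curve, but that assumes the response keeps its size and direction. Uncharged corticosterone signals by reshaping the aptamer, and warming can cancel or invert that movement without stopping binding.

Check yours by running standards in perfusion fluid at 20, 25, 30, 35 and 37 °C. Fit the signed change as S = Smax·c/(K + c). Below saturation, obtain concentration from c = K·S/(Smax − S), using the 37 °C fit. If that curve is flat, switch aptamers or hold the cell at a responsive temperature and calibrate there.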